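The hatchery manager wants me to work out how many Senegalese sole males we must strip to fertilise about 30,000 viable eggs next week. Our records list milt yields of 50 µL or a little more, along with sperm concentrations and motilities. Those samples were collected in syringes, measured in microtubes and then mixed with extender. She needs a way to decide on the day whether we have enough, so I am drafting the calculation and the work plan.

The step that matters most is drawing the milt into a syringe that already holds extender. My calculation depends on motile sperm, and collection determines how many I keep. Urine is nearly impossible to exclude in sole and appears to trigger sperm early by shifting osmolality and ph. Our recorded samples sat undiluted during measurement, so they probably understate what these males can supply.

Before catching each male, I will load a 1 mL syringe with 200 µL of modified Leibovitz, bring it to the tip and note the reading. After gently and repeatedly massaging the testes, I will press along the ducts to the pore. Every drop, from the first onwards and with or without urine, goes directly into the extender with gentle mixing.

Afterwards I will subtract the preload to get the milt volume, checking tiny yields by pipette. I will top up until there is four times as much extender as milt, or, if there is already more, record the dilution as total volume over milt volume. Tubes will wait over ice and then at 4°C.

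Shortly before fertilisation, I will count sperm in each diluted sample and read motility three times, each 30 seconds after mixing 1 µL with about 20 µL of seawater. Nearly motionless samples get rejected. For the others, motile sperm equals diluted volume times its concentration times motile fraction.

At about 1,600 motile sperm per viable egg, I need 48 million. If a tube held 0.25 mL at 200 million per mL and 30% motility, it would supply 15 million, and I would need four such males.

That ratio rests on limited evidence with fresh gametes, and the collection benefit is known for motility rather than fertility. I will therefore keep spare males available and check fertilisation in an egg subsample. Since motility drops within hours regardless, I will strip once the eggs are nearly ready.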